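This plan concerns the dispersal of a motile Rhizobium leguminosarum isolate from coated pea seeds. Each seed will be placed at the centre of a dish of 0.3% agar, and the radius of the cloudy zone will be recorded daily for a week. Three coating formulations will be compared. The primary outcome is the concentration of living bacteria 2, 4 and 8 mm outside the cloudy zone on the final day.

Plate agar from every distance, however clear it looks, at total dilutions spanning 10⁻² to 10⁻⁶. Sample inward, disperse each portion thoroughly, and calculate CFU/ml as colonies/(millilitres plated × total dilution).

Do not derive these values from an assumed edge density and exponential decay. Swimming Bradyrhizobium can reach about 10⁷ CFU/ml in clear agar 4 mm out, some 100 times that prediction, and 10⁸ between colonies. Whether this Rhizobium behaves similarly is unknown, so a pilot extending outward to the detection limit, with an uninoculated dish as the blank, will set the final range.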